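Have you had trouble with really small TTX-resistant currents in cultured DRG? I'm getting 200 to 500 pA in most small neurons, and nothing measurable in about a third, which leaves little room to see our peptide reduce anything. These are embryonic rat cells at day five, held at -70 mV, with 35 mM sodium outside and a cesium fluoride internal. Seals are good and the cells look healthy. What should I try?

Small currents are expected under those conditions, mainly because embryonic DRG neurons express much less Nav1.8 than adult ones. Low sodium shrinks the current further, and holding at -70 mV leaves some channels slowly inactivated.

On your current cultures, raise external sodium to 140 mM, replacing the substitute, and hold at -100 mV. Keep 300 nM TTX and calcium channel block, compensate series resistance, and measure near 0 mV at a fixed time after break-in. Fluoride enhances persistent Nav1.9 current at negative voltages, so check the kinetics. Also confirm the medium has fresh NGF, around 50 ng/ml.

If your peptide displaces Nav1.8 from ankyrin-3, it may look inert at rest, probably because ankyrin retains channels that cAMP brings to the surface. After peptide pretreatment, give 250 µM 8-Br-cAMP for 30 minutes at 37°C just before recording, and check for a modest rise in controls.

If currents stay below about 1 nA, switch to adult small DRG neurons within a day or two of plating. They usually give several nanoamps, so you'll probably want 35 mM sodium again.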